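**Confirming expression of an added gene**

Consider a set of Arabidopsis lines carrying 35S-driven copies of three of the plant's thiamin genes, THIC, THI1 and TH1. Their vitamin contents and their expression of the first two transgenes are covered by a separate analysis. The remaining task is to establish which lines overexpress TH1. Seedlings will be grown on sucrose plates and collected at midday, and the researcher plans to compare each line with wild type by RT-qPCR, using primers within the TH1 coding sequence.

The transcript in question is TH1, and its total reveals overexpression even in lines that carry all three transgenes. The planned comparison is therefore suitable.

The gene's identity matters because its two companions behave differently. When THIC and THI1 are introduced together, with or without TH1, their totals can remain near wild type while free thiamin rises more than tenfold. A compensating decline in native transcripts is the probable cause, and those two genes need transgene-specific assays. TH1 totals rise in the same plants, so the ordinary procedure applies.

1. Grow the lines and wild type side by side, with at least three independent plates of each. Harvest them together at midday and freeze the tissue immediately.

2. Extract RNA, remove genomic DNA with DNase, and reverse-transcribe equal amounts. Include reactions without reverse transcriptase, since contaminating DNA would also be amplified by coding-sequence primers.

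3. Check the TH1 primers and those for a stable reference gene on a dilution series. Each pair should give a single product and an efficiency close to 100%.

4. Amplify both targets in every sample, with no-template controls, and average the technical replicates.

5. Calculate ΔCt = Ct(TH1) − Ct(reference) for each biological replicate. Subtract the mean wild-type ΔCt to obtain ΔΔCt. The fold change is 2^(−ΔΔCt).

6. Compare each line with wild type using the ΔCt values, allowing for the number of lines tested, and report the fold change with its uncertainty.

These values answer the question that was asked, which concerns TH1 transcript alone. Vitamin yield and the other two transgenes are handled by the separate analysis, and no additional TH1 primer set is required.

The researcher should use the coding-sequence primers as planned and classify lines with a clear, reproducible increase over wild type as TH1 overexpressors.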